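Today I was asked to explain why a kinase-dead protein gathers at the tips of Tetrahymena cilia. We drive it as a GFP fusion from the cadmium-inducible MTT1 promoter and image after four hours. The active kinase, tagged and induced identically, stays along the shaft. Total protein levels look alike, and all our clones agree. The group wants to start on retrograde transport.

My first job is to change the tag. GFP might self-associate where only the dead kinase becomes concentrated, creating a pileup the active fusion never shows. Equal totals do not ensure equal tip concentrations, and our clones all share GFP.

I will fuse both kinases to the unrelated monomer mCherry with the same promoter, linker and orientation, confirm wild-type activity, and compare base-to-tip profiles of all four at similar expression. Transport experiments can follow if the difference holds in red. If it vanishes, I will record a probable tag artifact and check with an epitope tag.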